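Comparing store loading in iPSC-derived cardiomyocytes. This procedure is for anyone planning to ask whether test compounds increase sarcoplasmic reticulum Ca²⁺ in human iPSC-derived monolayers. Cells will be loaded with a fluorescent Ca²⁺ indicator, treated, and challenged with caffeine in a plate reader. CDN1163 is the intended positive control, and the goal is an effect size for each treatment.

A caffeine signal has both a height and a duration, and one compound can alter both. In HL-1 cells treated for 2 h, CDN1163 raises the peak and dose-dependently extends half-decay from a few seconds to nearly a minute. Whether iPSC-derived cells behave likewise is unsettled, so start as follows.

1. Run vehicle and four CDN1163 doses spanning 1–50 µM on one plate, because a single dose cannot reveal a trend.
2. Record a 10 s baseline, then sample every 2 s for 3 min after caffeine, so that a long tail is captured.
3. Divide peak minus baseline by the vehicle value. This keeps effect sizes independent of the positive control's behavior.
4. Time the fall from the peak to half amplitude in every well, since height alone conceals prolongation.
5. If CDN1163 slows decay and you need an amplitude-only reference, try less of it first. Recheck both measurements, because the effects may not separate.
6. Assign CDN1163 a value of 100% only where its half-decay is close to vehicle. Otherwise, use it solely to confirm a working plate.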